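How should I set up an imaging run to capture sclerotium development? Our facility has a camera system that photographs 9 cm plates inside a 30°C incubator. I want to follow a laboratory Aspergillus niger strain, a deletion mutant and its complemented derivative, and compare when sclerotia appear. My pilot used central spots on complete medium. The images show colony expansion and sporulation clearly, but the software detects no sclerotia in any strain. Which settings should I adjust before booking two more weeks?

Change the agar before touching the software. The common laboratory strain makes essentially no sclerotia on ordinary media, so your camera probably had nothing to detect.

Load the system with malt extract agar containing 1% (v/v) Triton X-100, which is 10 mL per litre. This can bring out sclerotia around every colony within a week. Supplementing your present medium will not do, because the detergent fails to induce them on complete or minimal agar. Replace the central spot with roughly 25 spread conidia. Anything up to about 100 is suitable, but sparse colonies leave their margins easier to see.

Stay at 30°C and give all plates identical illumination. Darkness between exposures is reasonable, though not proven necessary. Check the automated counts under a stereomicroscope on day 6, then continue to day 14 to catch late developers.

Image all three strains together on one medium batch, with detergent-free counterparts, in about three independent runs. Report sclerotia per well-separated colony and track colony size too. A late or empty mutant plate indicates a defect in induced development only if that strain grew adequately and the parent responded.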